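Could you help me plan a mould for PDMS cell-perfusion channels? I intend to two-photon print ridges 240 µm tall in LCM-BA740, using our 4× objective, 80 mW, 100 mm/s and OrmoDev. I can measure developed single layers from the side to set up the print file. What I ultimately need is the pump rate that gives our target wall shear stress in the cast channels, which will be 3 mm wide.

Your pump rate depends on channel height squared, so getting the ridge right comes first. For a wide, shallow channel, Q ≈ τwH²/(6μ), where τ is wall shear stress, w is width, H is height and μ is viscosity. A ridge at half its intended height would give roughly four times the intended shear.

Don't take the layer spacing from those single layers. Their height overstates it, by around five times at 80 mW and 50 mm/s, and widely spaced stacks come out of the developer stunted, misshapen or absent. Neither more power nor dropping to 50 mm/s saves them.

Slice the ridge into eight layers, 30 µm apart. At your power and speed, that spacing keeps blocks of this height intact. Because a ridge is much longer than a small block, put a representative length on one slide, along with versions at 15, 6 and 3 µm. Develop them and view them side-on, remembering that tighter spacing adds height.

Make the mould at the widest spacing that gives a sound ridge near 240 µm. Then measure H on a cut PDMS cast and set the pump from that value.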